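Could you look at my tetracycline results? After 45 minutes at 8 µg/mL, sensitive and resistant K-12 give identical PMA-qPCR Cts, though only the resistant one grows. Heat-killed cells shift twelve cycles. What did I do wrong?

You may just need the Gram-negative PMA enhancer. Tetracycline stops protein synthesis and leaves membranes largely intact, so inhibited cells exclude PMA and read as live. The twelve cycle shift with heat shows that the dye and light are working.

Try both strains, with and without drug, using no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. The enhancer can let dye into inhibited cells, but this may vary by strain. Keep it if treated sensitive cells shift well past their no-dye Ct while treated resistant cells resemble live controls. Recheck for each drug, since with ampicillin it can make resistant cells read dead.

If that fails, drop the PMA and measure growth by qPCR. Dilute log phase cultures to about 5 × 10⁵ CFU/mL in warm broth, and split each strain into tubes with and without 8 µg/mL tetracycline. Shake at 37°C and sample equal volumes at zero, two and three hours. Your 45 minutes allowed only a doubling or two at best, and a short lag could hide even that.

Extract every sample identically, then compare treated and untreated Cts within each strain. Each missed doubling is worth about one cycle, so the sensitive strain should lag its control by three or more cycles, while the resistant one stays much closer. A small early rise in sensitive DNA is normal, because replication rounds already underway can finish.

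If you only need to tell the strains apart, OD600 or an overnight MIC is simpler. To measure actual killing, wash out the drug and plate, expecting most sensitive cells to recover.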